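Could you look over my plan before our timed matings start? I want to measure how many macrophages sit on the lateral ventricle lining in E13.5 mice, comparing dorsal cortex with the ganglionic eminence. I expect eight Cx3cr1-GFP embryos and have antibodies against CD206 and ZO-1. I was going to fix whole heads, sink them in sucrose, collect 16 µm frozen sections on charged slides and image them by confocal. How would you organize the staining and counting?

I would change the preparation first. These macrophages adhere to an open surface, with no tissue around them. In slide-mounted frozen sections they come loose and pile up on the glass, so density reads low and formerly attached cells seem to float. You cannot rely on whole heads or careful washing to prevent this. Staining bare floating slices also strips cells, too patchily for a correction factor.

What keeps numbers and positions near their living state is a layer of gel over the surface during staining.

1. Fix the brains, starting with 4% paraformaldehyde, and embed them in agarose without opening the ventricles.
2. Cut slices about 500 µm thick on a vibratome.
3. Embed every slice a second time by gently dropping agarose onto it. Try 2–3% low-melting agarose near 37°C. This matters most, because slicing has exposed the lumen, so get here with as few rinses and transfers as possible.
4. Lay a coverslip on top, wait for the gel to set, and take the coverslip off.
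5. Stain for CD206 and ZO-1 through the gel, initially allowing one to three days for antibody incubations. Add Iba1 for any embryos without GFP.
6. Acquire confocal stacks clear of both cut faces. Plot signal against depth and use only the evenly labeled range.
7. For each region, divide attached macrophages by the surface area outlined by ZO-1. List unattached luminal cells separately, and express cells inside the wall per volume.

Use a pilot to settle fixation, gel strength and timing. Bare patches, clumps or cells on the glass suggest displacement. Stage the embryos closely too, since surface density is much higher just a day earlier.

Support for this approach is still thin, and deep regions such as the ganglionic eminence need their own check. Image GFP in the same slices before and after staining to see whether the cells stay put.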